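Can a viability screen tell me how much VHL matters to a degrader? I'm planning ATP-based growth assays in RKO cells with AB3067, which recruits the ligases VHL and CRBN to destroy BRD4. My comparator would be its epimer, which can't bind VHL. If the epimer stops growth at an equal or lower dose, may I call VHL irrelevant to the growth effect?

No. In RKO cells that epimer inhibits growth somewhat more potently than AB3067 even with VHL knocked out, so the two differ in more than VHL binding. You could trust the comparison only if they matched in the knockout. The same pair misleads in HEK293 degradation assays, where the epimer wins although VHL deletion weakens AB3067 by tens of times.

That size needn't carry over to growth, so measure yours. Titrate unchanged AB3067 in matched wild-type and VHL-knockout RKO cells, divide the knockout's half-maximal inhibitory concentration by the wild type's, and report that ratio.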